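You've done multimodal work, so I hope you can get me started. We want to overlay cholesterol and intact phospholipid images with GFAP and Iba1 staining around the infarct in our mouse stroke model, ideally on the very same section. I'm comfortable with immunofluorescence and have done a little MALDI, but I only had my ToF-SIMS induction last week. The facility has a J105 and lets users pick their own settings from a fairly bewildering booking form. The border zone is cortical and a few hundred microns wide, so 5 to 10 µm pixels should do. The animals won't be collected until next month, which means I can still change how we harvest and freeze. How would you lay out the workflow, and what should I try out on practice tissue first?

I'd run ToF-SIMS first on fresh-frozen sections, then fix and stain the same section. A modest cluster dose removes very little tissue, so GFAP and Iba1 should survive.

Skip fixative, sucrose and OCT at harvest. Remove the brain quickly, freeze it over dry-ice-cooled isopentane at about -40 °C, and store it sealed at -80 °C. Cut 10 µm sections at about -18 °C onto ITO slides that fit the holder, keeping neighbours for H&E and backup staining.

On the form, ask for water clusters at the highest energy (about 20,000 molecules per cluster at 70 keV), positive ions, m/z 100 to 1000 and 10 µm pixels. Ar/CO2 clusters are gentle but lack water's ionisation boost, and can leave grey matter nearly blank for cholesterol. Without water, try 40 keV C60 on dried sections. It fragments more but can give more cholesterol signal than Ar/CO2, though it too sometimes misses grey matter. Start near 1e12 ions/cm² and tile from core to healthy cortex, with a contralateral field. Request frozen-hydrated analysis, because cholesterol can migrate to the surface under vacuum at room temperature. Dried sections are easier, but check them against frozen ones.

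Look for cholesterol at m/z 369.35 and PC 34:1 at 760.6, 782.6 and 798.5. Compare all three PC adducts, since infarcts gain sodium and lose potassium, which can mimic lipid changes. Cholesteryl esters in foamy macrophages also contribute to 369.

Afterwards, fix in 4% PFA for 10 to 15 minutes and stain as usual. Register using fiducial marks and vessels, with a brightfield scan as the bridge.

On practice tissue, test the staining first, because Iba1 is often weak in fresh-frozen sections. Compare an untouched section with one that has been through the instrument. Compare the available beams at matched dose, checking for cholesterol and intact PC in healthy cortex. Then try 1e12, 5e12 and 1e13 ions/cm² on neighbouring cortical fields, stain them, and take the lowest dose giving good lipid images. Move to 5 µm only if counts and spot size allow. Try to borrow a spare stroke brain, since infarcts tear and lift more readily. Poly-L-lysine coating helps adhesion, and if Iba1 still fails, staining the adjacent section will resolve a border that wide.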